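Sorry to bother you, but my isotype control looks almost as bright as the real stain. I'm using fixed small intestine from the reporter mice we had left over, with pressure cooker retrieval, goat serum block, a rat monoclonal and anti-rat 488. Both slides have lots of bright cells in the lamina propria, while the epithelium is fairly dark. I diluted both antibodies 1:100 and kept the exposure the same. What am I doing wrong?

Most likely your anti-rat secondary is binding the mouse's own immunoglobulin. The lamina propria is full of plasma cells, rat and mouse antibodies are similar, and goat serum won't prevent that cross-reaction. Use an anti-rat secondary specifically cross-adsorbed against mouse, at about 1:500. Meanwhile, try preincubating yours with 2 to 5% normal mouse serum for 30 minutes.

The next candidate is autofluorescence from eosinophils, macrophages and red cells, which usually shows in the red channel too. Also check what the reporter is, because GFP or YFP in immune cells could give this pattern. Heat retrieval often quenches GFP, but YFP may survive. This varies between labs and preparations, so check with the controls below. Moving to 647 helps with both autofluorescence and reporter signal, so a mouse-adsorbed anti-rat 647 is the best single purchase.

To tell them apart, retrieve two sections and give one secondary only and the other no antibodies. If only the first is bright, it's the secondary. If both are, it's autofluorescence or reporter, and a wild-type section will distinguish those. If both are dark, the rat antibodies themselves are sticking, so titrate them down. Should secondary background persist, a directly conjugated primary bypasses it.

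When you repeat it, match the isotype and primary by concentration, starting around 1 to 5 µg/mL, since 1:100 of two different stocks can be very different amounts.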